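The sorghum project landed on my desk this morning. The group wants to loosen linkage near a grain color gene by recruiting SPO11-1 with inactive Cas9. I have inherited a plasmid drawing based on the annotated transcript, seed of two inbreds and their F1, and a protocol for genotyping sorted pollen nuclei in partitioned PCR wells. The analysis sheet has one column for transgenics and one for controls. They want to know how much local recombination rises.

A quick number from this plan could mostly describe typing errors in plants with an inactive protein. I need to rule out both problems.

First, I will redraw the plasmid with genomic SPO11-1. The rice fusion complements the mutant when its introns are present, but the cDNA form driven by the same ubiquitin promoter does not. Whether sorghum behaves likewise is mine to test. I need a spo11-1 heterozygote, from which I will transform progeny tissue, pick homozygous null regenerants and score fertility against dCas9 alone. Wild-type plants would set seed regardless. Anther blots must show intact fusion, since free SPO11-1 might also rescue.

Second, I will generate plenty of hybrid events, because good ones may be as rare as one in a hundred. Each candidate needs full-length protein, a separate measurement of every guide and binding confirmed by ChIP-qPCR.

Third, the sheet gets another column for a blend of the two inbreds' pollen, processed with both hybrids. It cannot contain real recombinants, yet its false calls may match the true crossover frequency. I will drop poorly discriminating probes, load 1,000–2,000 nuclei per 26,000-partition well and plan on losing roughly four fifths.

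Fourth, I will convert counts to recombinants per genotyped nucleus and take (transgenic − blend)/(control − blend). The raw ratio goes beside it. All three counts contribute uncertainty, and if the control is indistinguishable from the blend, I cannot quote a reliable fold change.

Finally, I will retest offspring still heterozygous across the region, including fusion carriers without guides, and check the baseline in an F2 at two meioses per plant.

Support for stimulation is slim and varies by lab, so I will warn the group that these tests may show no rise.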